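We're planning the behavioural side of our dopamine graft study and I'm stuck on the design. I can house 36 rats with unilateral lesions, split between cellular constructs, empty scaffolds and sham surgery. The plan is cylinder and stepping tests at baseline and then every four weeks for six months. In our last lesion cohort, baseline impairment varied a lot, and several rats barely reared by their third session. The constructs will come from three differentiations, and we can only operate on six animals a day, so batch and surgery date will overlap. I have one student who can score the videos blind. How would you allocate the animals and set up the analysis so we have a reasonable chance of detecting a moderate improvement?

I'd use 12 rats per group, with two per treatment each surgery day and two days per differentiation. Confirm lesions, average two baseline stepping sessions, form trios of similar severity, and randomise within each, spreading severity across batches.

Make stepping primary, since it doesn't depend on rearing. Run the cylinder only at baseline, 12 and 24 weeks, under red light, with a prespecified minimum contact count. Give your student coded, shuffled videos.

Fit a mixed model with baseline, surgery day, treatment, categorical time and treatment by time, plus a random rat effect. Day already absorbs batch. Prespecify constructs versus scaffolds, averaged over weeks 16 to 24.

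Twelve per group gives 80% power for about 1.2 standard deviations, perhaps 0.9 after adjustment and averaging, so moderate effects could be missed. If sham comparisons are secondary, 15:15:6 helps modestly.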